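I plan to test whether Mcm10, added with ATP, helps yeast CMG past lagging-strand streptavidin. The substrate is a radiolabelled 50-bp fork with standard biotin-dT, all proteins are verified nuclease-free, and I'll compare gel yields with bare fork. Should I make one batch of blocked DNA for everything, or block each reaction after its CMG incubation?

Most people would worry about degradation mimicking unwinding, but your nuclease-free proteins settle that. I'd look instead at your inferring one step from a product that takes two. Such measurements miss real activity whenever the other step falters. Kidney cells on chips, for example, can die without releasing more of an injury marker, possibly because the poison also hampers its shedding.

Your other step is loading. Protein already on this fork can halve unwinding, apparently by making it harder for CMG to board. You would underrate CMG's own bypass, and might credit Mcm10 with overcoming an obstacle when it merely improved loading.

Block afterwards. Give 50 nM CMG two hours at 37°C with 5 nM bare fork and 0.1 mM ATPγS. Saturate with the roadblock, then add 2.5 mM ATP and free biotin, with or without Mcm10. Also switch to traptavidin or a PEG4 linker, because streptavidin comes off standard biotin-dT in duplex unaided, which could look like displacement. Check that your chosen roadblock survives a biotin challenge on the duplex without helicase, at the assay's temperature and duration.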